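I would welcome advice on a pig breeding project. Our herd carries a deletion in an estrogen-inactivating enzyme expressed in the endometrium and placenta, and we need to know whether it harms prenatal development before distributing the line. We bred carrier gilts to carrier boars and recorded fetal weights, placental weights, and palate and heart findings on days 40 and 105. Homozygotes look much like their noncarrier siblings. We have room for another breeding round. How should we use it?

Your results show that siblings resemble each other, but all of them could be abnormal. A carrier mother or mutant neighbors might change hormone exposure throughout the uterus. You need pregnancies free of the deletion for comparison.

1. Breed noncarrier × noncarrier pairs alongside new carrier × carrier pairs for both collection days. Draw them from the same herd and match age and parity. This step matters most.

2. Choose the number of gilts from the between-litter variance in your present records. The mother is the replicate between crosses, so large litters cannot replace more pregnancies.

3. Keep four groups: homozygotes, carriers, their noncarrier siblings, and fetuses of noncarrier parents. Never combine the last two. If the gene is imprinted, describe the carriers as a mixture of parental origins.

4. Analyze the days separately, since an early deficit can reverse. Include cross, genotype, sex and litter size, plus a random effect for litter.

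5. Subtract noncarrier siblings from homozygotes to obtain the fetal genotype effect. Subtract fetuses of noncarrier parents from noncarrier siblings to obtain the shared effect. Add these for the full departure from normal.

6. Examine palates and hearts blind in every group, and plot defects against weight. Early findings in small fetuses may reflect delay, so see whether they also occur on day 105.

7. Compare the two noncarrier groups. Close agreement with a narrow confidence interval means siblings suffice for that outcome. If they differ, review insemination timing and litter sizes, then present both baselines.

8. To trace a shared effect, breed carrier gilts to noncarrier boars and the reverse, or transfer embryos. The first two crosses cannot distinguish maternal, paternal and sibling influences, or prove a hormonal cause.

This concern rests on one gene in one mouse strain. Step 7 will tell you how much it matters in your herd.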